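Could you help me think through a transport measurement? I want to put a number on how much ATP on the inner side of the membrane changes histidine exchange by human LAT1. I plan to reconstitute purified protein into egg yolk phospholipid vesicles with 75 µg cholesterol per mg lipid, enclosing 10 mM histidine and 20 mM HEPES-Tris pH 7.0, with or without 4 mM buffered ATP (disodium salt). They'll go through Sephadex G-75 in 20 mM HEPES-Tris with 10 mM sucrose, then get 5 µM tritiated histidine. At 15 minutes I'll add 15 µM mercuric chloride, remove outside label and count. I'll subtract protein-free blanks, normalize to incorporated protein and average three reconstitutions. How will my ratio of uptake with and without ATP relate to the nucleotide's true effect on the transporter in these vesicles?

Consider what LAT1 experiences. On the column it loses outside substrate, and because it is an obligatory exchanger, the internal histidine largely stays put. ATP cannot cross the bilayer and hydrolyzes negligibly over this period, so the transporter still faces the intended contents when label arrives.

ATP also brings about 8 mM sodium and roughly 15–20 mOsm of extra solute. That could mimic regulation if LAT1 responded strongly to sodium or stretch, but it exchanges neutral histidine independently of sodium, and small cholesterol-rich vesicles tolerate this gradient with little swelling. The trapped amount of histidine is unchanged, so I would expect a minor effect.

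Once label is added, each entering histidine joins a 10 mM unlabeled pool, so initially almost none returns. A 100 nm vesicle holds roughly 3,000 histidines, and equilibrating it within 15 minutes would take several exchanges per second or more. With only 5 µM outside and typically slow reconstituted transport, modest curvature is likelier than a plateau. Mercury then stops both samples alike.

Your ratio should therefore be a fair estimate of ATP's effect on exchange at these concentrations, with any curvature pulling it somewhat toward one. An earlier time point would confirm that you can call it a rate ratio.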